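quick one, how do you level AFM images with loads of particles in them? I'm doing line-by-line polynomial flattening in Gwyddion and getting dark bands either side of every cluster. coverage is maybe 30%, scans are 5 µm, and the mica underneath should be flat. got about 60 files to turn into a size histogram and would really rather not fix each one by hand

Mask the particles and exclude them from the fit. The dark bands appear because the polynomial treats clusters as background, so it subtracts too much from those lines.

Starting from the raw data, run Plane Level, then Align Rows with Median for a rough first pass. Use Mark Grains by Threshold to select the particles, and grow the mask by 2–3 pixels to cover their edges. Now run Align Rows with a first-degree polynomial and the masked region excluded. If there's still some bow, add a second-order Polynomial Background, also excluding the mask. Remake the mask and repeat once if the first one missed particles. A profile through a cluster should show level mica on both sides.

For 60 files, tune this on three representative images, then loop it with pygwy, Gwyddion's Python 2 scripting module. Set the threshold relative to the mica, say 3–5 times its RMS roughness, since a percentage of the height range shifts with every tall cluster. Export a masked thumbnail of each to spot failures quickly. If your build lacks pygwy, TopoStats does batch masked flattening and grain statistics.

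For the histogram, zero the mica, make a fresh mask and export each grain's maximum height, because the tip inflates widths. Filter out clusters by area so they don't count as single particles.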